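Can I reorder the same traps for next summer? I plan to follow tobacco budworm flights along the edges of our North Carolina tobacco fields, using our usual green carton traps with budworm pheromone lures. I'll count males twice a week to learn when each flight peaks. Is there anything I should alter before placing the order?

Your setup suits your moth. The time to consider a change is when you're after corn earworm with bare wire cones. Those males respond to trap shade despite flying at night, and in North Carolina corn and sorghum, white cheesecloth over the cone and collector raises the catch.

You're trapping tobacco budworm, though, which favors green or orange over white or yellow. Your cartons are already a color it prefers, so lightening them would work against you. Reorder the green cartons and count twice weekly as planned.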